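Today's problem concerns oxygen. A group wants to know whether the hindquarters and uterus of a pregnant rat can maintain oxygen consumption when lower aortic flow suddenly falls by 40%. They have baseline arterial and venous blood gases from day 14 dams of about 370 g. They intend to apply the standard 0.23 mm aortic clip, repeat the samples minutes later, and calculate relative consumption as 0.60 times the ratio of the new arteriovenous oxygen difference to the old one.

Their whole answer hangs on that 0.60, and nobody has measured it. The standard clip has a reputation for reducing perfusion by 40%, but just after placement it lets through only about 15% of aortic flow. Neither a pressure drop nor a tissue flow measured days later can supply the number they need. They would overestimate oxygen consumption roughly fourfold, and could conclude that starved tissue was coping well.

Correcting the multiplier alone would leave them studying near occlusion. To ask their original question, they need a wider clip, starting at about 0.43 mm. Support for that size is thin, so they must test it.

In pilot dams, put a transit-time probe on the aorta downstream of the clip site and above the bifurcation. Hold anesthesia steady while recording ten minutes unclipped and five minutes clipped. Divide clipped flow by unclipped flow. If that fraction is below 0.60, try a slightly wider gap, and if it is above, go slightly narrower. Then, in the experiment itself, multiply each dam's measured flow fraction by her ratio of oxygen differences.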